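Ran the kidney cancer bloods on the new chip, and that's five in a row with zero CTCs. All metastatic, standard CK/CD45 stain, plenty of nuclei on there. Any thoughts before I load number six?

Hold number six. My best bet is that your markers are missing the cells. Clear cell kidney cancers often have little EpCAM and weak cytokeratin, so an EpCAM chip won't catch them, and a size-based chip may catch cells your stain overlooks.

Check the existing chips for large, intact, CK-negative, CD45-negative cells, then restain for CAIX and PAX8. Vimentin alone won't help because leukocytes express it too.

Since the chip is new, also spike healthy blood with about 200 prelabelled 786-O cells, plus MCF-7 in another colour. Losing both points to the chip or flow, losing only 786-O points to capture bias, and CK-negative MCF-7 means failed staining.

If capture relies on EpCAM, add anti-CAIX and anti-CD147, or use CD45 depletion. If six is already drawn, fix and bank its nucleated cells.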